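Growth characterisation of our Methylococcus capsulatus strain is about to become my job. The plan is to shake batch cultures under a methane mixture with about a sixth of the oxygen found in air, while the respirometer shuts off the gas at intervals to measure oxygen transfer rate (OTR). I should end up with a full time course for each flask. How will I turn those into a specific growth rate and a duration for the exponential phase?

Ordinarily I would call everything between lag and plateau exponential, but here that would make the phase hours too long and the rate too small. With so little oxygen in the feed, this organism's OTR bends over gradually, and it is still climbing well after exponential growth has finished.

What I need is the natural logarithm of OTR plotted over time. Its first straight segment is the exponential phase, and the curved part between that segment and the plateau stays out of the regression. The cause of the curvature has not been pinned down, but my choice of window does not depend on it.

I also want several fills in the run. For each, I will estimate the most oxygen the flask can deliver, kLa times the saturation concentration under our mixture. Lower plateaus in fuller flasks, close to those estimates, will confirm oxygen transfer limitation as long as methane uptake is well short of its own limit. Should the bend be identical across fills, I will vary nitrate to see if it shifts.

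The slope and duration I hand in will both come from that first straight segment.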